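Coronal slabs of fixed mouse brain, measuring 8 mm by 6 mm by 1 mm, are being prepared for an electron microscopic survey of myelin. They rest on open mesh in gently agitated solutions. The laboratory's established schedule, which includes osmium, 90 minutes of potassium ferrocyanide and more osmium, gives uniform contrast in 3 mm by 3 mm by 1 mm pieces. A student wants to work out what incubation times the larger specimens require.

Both specimens are 1 mm thick, with their broad faces open to the solution. Reagents diffuse in from the nearest surface, so the greatest distance they must travel is half the thickness, or 0.5 mm, in either case.

Diffusion distance grows roughly with the square root of time. For osmium this gives t₂ = t₁(x₂/x₁)² = t₁(0.5/0.5)² = t₁. Length and width do not enter the result.

Ferrocyanide would need separate timing if the smallest dimension grew well beyond a millimetre. A short bath could then leave a gradient, while an extended one could wash osmium from the faces before the interior was treated. That would call for a protocol validated at the new thickness, or trial durations assessed at edge and core. Here, each depth receives essentially the same exposure as in the pieces that already stain well.

The student should keep the established schedule, including the 90 minutes and the later osmium. Each slab holds 48/9, or about five, times as much tissue, so solution volumes should rise in proportion. Routine inspection of the sections is sufficient.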